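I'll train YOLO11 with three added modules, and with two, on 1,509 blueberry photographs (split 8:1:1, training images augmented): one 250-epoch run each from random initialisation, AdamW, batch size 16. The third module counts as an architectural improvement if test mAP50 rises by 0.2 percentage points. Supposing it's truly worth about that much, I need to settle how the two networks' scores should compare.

Let's start with where the habit of comparing single runs comes from. Detectors are usually developed on benchmarks such as COCO, with over 100,000 training images, 5,000 validation images and 80 classes. That much training data makes runs land close together, and averaging over so many objects and classes steadies the score. Even there, 0.2 points is marginal.

Do our blueberries have those properties? We have about 1,200 training photographs, 150 test photographs and presumably few classes. Augmentation adds no independent scenes, and berries in one photograph share lighting and occlusion. Starting weights, batch order and checkpoint choice therefore matter more. Using the same seed won't reliably pair the runs, because changing the architecture changes the training path.

For one comparison to be dependable, we would need a run-to-run standard deviation well below 0.1 points. A rough expectation here is 0.5 to 1 point, giving 0.7 to 1.4 points for the difference between two runs. Our signal is several times smaller. The choice of test photographs adds further uncertainty, which scoring both networks on the same images only partly cancels.

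Now we draw two bell curves for the difference, one centred on zero and one on 0.2, and they almost coincide. A module truly worth 0.2 clears our threshold half the time, while a useless one clears it roughly 40% of the time.

So we should expect the scores to differ by something like half a point to a point in either direction, with the better network losing roughly four times in ten. This comparison can't establish the improvement. We can run five to ten seeds per network and report the difference with an interval, but resolving 0.2 would take roughly 100 runs each even at the lower noise estimate, plus more test images. Short of that, we call the benefit unresolved and choose on speed and size.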